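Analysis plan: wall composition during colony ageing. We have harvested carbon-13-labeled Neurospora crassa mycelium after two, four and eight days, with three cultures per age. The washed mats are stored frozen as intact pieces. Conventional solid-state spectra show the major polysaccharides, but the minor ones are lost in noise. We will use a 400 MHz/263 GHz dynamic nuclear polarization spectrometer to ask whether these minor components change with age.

The usual preparation is to stir each sample into radical solution, but intact mycelium can remain unenhanced however long it is stirred. The radical probably cannot approach the tightly packed wall polymers unaided, and a lower field does not remove that barrier.

We will therefore grind about 5 mg of each moist mat for 10–15 minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). All ages will receive the same treatment before being packed in sapphire rotors and cooled to about 100 K.

For each rotor, we will calculate ε = I(on)/I(off) at 99–105 ppm from carbon cross-polarization spectra differing only in microwave irradiation. We will also measure buildup on those wall peaks. Weak wall enhancement with slow buildup or strongly enhanced glycerol will trigger regrinding, since poor preparation could otherwise make a minor component seem absent.

Support for this grinding time is narrow, so spare material will establish the enhancement attainable with our species and field. Conventional spectra before and after grinding will check for structural changes.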